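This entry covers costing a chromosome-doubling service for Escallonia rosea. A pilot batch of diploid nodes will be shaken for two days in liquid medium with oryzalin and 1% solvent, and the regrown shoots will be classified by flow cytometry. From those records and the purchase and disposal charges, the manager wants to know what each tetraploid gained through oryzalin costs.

Include a matched solvent-only group in the pilot, and base the costing on the gain over that group. E. rosea gives occasional tetraploids under this handling without oryzalin, and counting them as gains makes the drug look too cheap.

1. Randomize one stock into several jars per group, with solvent, shaking and duration alike. The comparison then covers background from any of the possible sources, whether stock, handling or regrowth.

2. Start enough nodes to retain about 60 controls, and record deaths, because losses can be heavy and affect cost.

3. Assay one shoot per survivor. List mixoploids separately, since the service sells tetraploids.

4. Subtract the control tetraploid rate from the treated rate and obtain a confidence interval, so that chance differences are not priced as benefits.

5. Repeat that subtraction per starting node to include losses. Divide the added drug cost per starting node by this gain to get the cost per extra tetraploid.

6. Issue a figure only when the gain is clearly positive. Otherwise mark oryzalin's benefit as unresolved and budget for no gain from it.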